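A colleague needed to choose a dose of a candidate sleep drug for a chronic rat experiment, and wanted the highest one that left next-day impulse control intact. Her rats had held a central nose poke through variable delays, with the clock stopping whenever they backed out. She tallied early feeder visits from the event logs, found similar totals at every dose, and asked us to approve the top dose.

The choice is not yet supported, because feeder visits capture only completed premature responses. Backing out and promptly returning before the cue is several times commoner, and a drug can increase it with little change in visits. Extract these incomplete responses from the logs, discarding sensor flicker and prolonged disengagement while blind to dose. Calculate incomplete and completed responses per trial for each rat, then compare each dose with vehicle, separating long delays from short ones. Choose the dose using both outcomes, paying particular attention to long delays.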